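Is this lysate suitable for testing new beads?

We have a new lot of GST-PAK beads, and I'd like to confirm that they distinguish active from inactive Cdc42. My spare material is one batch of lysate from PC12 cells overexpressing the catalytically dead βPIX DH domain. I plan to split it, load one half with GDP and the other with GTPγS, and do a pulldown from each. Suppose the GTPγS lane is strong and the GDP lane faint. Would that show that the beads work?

Best answer: Yes, that is a valid test.

The fragment causes trouble when you compare cultures and assume that those expressing it represent resting or inhibited Cdc42. Dead βPIX DH raises Cdc42-GTP in PC12 cells, probably by freeing resident exchange factors from myosin II. Not all labs get the same result, so for that kind of experiment you would check your own cells against the tag alone, for both Cdc42 activity and βPIX–myosin association.

Here, both tubes come from one lysate. They contain the same fragment and the same starting pool of Cdc42, and you set the nucleotide state yourself. A difference between them therefore reflects the loading, and you need no further transfection. Follow the ordinary procedure:

1. Clear the lysate by centrifugation in the cold, save a little as input, and divide the rest equally between two tubes.
2. Add EDTA to both at the concentration given in your bead protocol. This chelates magnesium and lets the bound nucleotide exchange.
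3. Add GDP to one tube and GTPγS to the other in the specified amounts. Incubate them together for the recommended time and at the recommended temperature.
4. Stop the loading with the protocol's excess of magnesium chloride, and put the tubes on ice.
5. Resuspend the beads thoroughly and give each tube the same amount. Rotate at 4 °C, then wash both identically in magnesium-containing buffer.
6. Elute in sample buffer, run both eluates beside the input on one gel, and blot for Cdc42 with an unsaturated exposure.

Take most care over equal lysate, equal beads and equal washing, because those keep nucleotide as the only variable. If you see strong recovery with GTPγS and little with GDP, the beads are selecting active Cdc42. Accept the lot and start using it.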